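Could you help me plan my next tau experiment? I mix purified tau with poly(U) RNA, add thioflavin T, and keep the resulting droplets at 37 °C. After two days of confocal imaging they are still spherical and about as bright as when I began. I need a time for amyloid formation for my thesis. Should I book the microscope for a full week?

The usual plan is to wait for droplets to brighten or lose their shape, but neither has to happen when a sample forms amyloid. Yours may contain fibrils already, and another week of images could look just the same. Book a plate reader instead.

Prepare fresh mixtures with 20 µM dye, seal the plate, and begin reading immediately at 37 °C. Measure every 15 minutes with 440 nm excitation and 485 nm emission, keeping agitation identical. Choose a gain at which preformed fibrils stay on scale. Subtract a blank containing both dye and poly(U), since RNA can contribute fluorescence.

Once a curve has risen clearly beyond control drift and levelled off, find when it crossed (F0 + Fplateau)/2, with F0 taken from the fresh condensates. Report that half-time across independent preparations, giving separate values if there are two phases.

Then compare fresh and aged aliquots by negative-stain electron microscopy. New, unbranched fibrils together with the sustained rise indicate conversion, whatever the confocal shows. The curve will not tell you whether they grew inside the droplets.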